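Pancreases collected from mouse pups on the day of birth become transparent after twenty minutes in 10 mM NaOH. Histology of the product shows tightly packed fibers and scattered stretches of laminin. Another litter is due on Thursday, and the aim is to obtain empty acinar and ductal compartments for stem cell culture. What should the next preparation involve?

The instinct is to shorten the soak. Yet cells probably prop up this young matrix, so even gentle removal lets it collapse. Reinforcement must therefore precede removal, without fixing cell contents as aldehydes would. That points to EDC, a crosslinker thought to remain outside intact cells.

Give freshly dissected pancreases 5 minutes at room temperature in newly prepared 5 mM EDC in 0.1 M MES, pH 4.7. Then rinse and extract. The evidence is qualitative, so verify open lobules, continuous laminin and complete cell loss before seeding.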